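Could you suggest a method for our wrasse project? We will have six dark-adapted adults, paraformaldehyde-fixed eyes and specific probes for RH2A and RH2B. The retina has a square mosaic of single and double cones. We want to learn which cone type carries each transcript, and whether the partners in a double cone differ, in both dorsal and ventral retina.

Using those probes on a whole retina means putting an exposed cell layer through long, rough processing, and preparation can detach the very thing under study. The dye in blue-native gels, for instance, can knock the head off ATP synthase, so that too little intact enzyme is measured. Hybridized retinas can likewise give low cone densities, probably because photoreceptors come away.

That error, though, requires a count per unit area. You are asking what individual cones express, and a surviving pair shows that whether or not its neighbours remain.

So use ordinary two-colour wholemount in situ hybridization. Mark each eye's orientation, mount the retina photoreceptor side up, and compare fluorescence with brightfield in intact dorsal and ventral patches. Record which cone type carries each label, and what fraction of pairs has one member of each kind.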